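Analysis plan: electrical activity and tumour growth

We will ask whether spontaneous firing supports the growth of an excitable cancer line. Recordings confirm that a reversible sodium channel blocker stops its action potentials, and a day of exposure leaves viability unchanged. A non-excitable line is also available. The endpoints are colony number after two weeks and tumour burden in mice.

The primary comparison will be vehicle against blocker maintained until colonies are counted. Treating for a day and washing cannot test whether firing is required, because silenced cells may compensate and become hyperactive on release. We will include that schedule as a third arm and interpret it as possible stimulation.

For each independent experiment, we will divide colonies per cell plated by the vehicle value. The non-excitable line will receive the same treatments and should not respond. We will measure phospho-CREB before treatment, during block and repeatedly after washout. Because rebound firing is so far inferred and its duration is unknown, we will also image calcium.

In mice, we will sustain inhibition with PSAM4-GlyR and uPSEM817, comparing cells with and without the channel, each given ligand or vehicle. We will first verify silencing, shorten dosing gaps if withdrawal causes overshoot, and estimate the effect in a pilot.

We will conclude that firing promotes growth if sustained inhibition reduces it and specificity controls are unaffected. Increased growth after washout will not count against that conclusion.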